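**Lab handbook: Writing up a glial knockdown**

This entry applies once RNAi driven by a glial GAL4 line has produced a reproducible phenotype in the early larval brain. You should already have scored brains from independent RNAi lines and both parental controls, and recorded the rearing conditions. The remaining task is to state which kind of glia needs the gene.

1. Cross the driver to UAS-histone-RFP and stain for Repo. Your existing controls cannot show which cells express GAL4, and nuclei are easier to count than membranes.
2. Reproduce the assay's age, food and temperature, and image entire hemispheres. Keep nerve cord counts separate, because expression can vary by region as well as stage.
3. Classify each Repo-positive nucleus by position and morphology with RFP hidden, so the driver's reputation cannot bias you.
4. Divide each subtype's labeled nuclei by its total to get coverage. Divide labeled nuclei of the intended subtype by all labeled nuclei to get specificity. You need both, because a driver can cover its target and much else.
5. Name every substantially labeled population, since any could cause the phenotype. This matters most. At 24 hours after hatching, expect moody-GAL4 to mark most subperineurial glia and almost half the brain's neuropil glia. Evidence for those proportions is limited, so rely on your counts.
6. Narrow the claim only with other verified drivers or GAL80, because labeling merely identifies candidates.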